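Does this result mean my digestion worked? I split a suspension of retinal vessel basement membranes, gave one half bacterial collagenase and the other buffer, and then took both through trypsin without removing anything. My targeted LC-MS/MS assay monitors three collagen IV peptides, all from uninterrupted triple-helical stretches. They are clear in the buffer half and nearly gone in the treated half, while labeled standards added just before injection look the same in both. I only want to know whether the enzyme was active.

Yes, that is the right reading. Expecting collagenase to erase collagen IV goes wrong when you sum peptides across the whole protein in a complete digest. There it stays among the strongest components, probably thanks to its resistant NC1 domains.

Your assay, however, watches only the triple helix, so NC1 peptides cannot contribute. Cuts within your targets destroy the very species you monitor, and the steady standards argue against an instrument problem. Normalize each peptide to its standard, divide treated by control, and report the drop as evidence of cleavage at those sites.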